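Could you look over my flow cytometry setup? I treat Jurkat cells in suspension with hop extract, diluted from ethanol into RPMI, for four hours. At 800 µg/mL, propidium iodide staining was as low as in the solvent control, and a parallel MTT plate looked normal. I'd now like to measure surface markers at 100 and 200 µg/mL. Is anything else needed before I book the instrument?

Ethanolic extracts can appear harmless at precipitating doses yet damage membranes four to eight times lower, even while MTT looks healthy. Evidence is limited, so check yours directly. Stain cells after four hours across doubling doses from 12.5 to 800 µg/mL, including 100 and 200, with matched ethanol, vehicle controls and permeabilised controls. Keep only doses below the first that clearly increases staining, and distrust any recovery above it. Also read the absorbance of cell-free mixtures before and after gentle centrifugation. A percentage loss that climbs with dose indicates precipitation.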